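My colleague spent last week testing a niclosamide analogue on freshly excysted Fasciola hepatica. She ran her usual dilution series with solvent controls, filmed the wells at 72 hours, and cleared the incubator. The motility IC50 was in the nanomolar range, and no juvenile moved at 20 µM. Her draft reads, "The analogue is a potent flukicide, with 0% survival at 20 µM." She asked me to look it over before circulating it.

A juvenile fluke can be entirely motionless and still be alive days later, even at something like a thousand times the motility IC50. The large margin between her IC50 and her top dose therefore provides no evidence of death, and both claims in her sentence are unsupported.

The draft should read, "The analogue inhibited motility, with no juveniles moving at 20 µM after 72 hours. Survival was not determined." She should add the number examined and avoid guessing a survival figure.

To establish killing, she needs a new exposure with a viability test. After the final film, she should wash those flukes three times in phosphate-buffered saline at 37°C, then stain with 0.5 µg/mL fluorescein diacetate and 4 µg/mL propidium iodide for 20 minutes at 37°C in darkness. Solvent controls must appear green and a killed control red. Green-only flukes count as viable and red-only flukes as dead, with unclear cases listed apart. Viability is 100 × viable / examined. The word "flukicide" can return if that test confirms death.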